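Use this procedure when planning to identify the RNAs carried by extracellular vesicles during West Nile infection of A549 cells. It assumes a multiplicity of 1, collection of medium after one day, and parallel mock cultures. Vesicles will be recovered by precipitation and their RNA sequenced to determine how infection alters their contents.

The medium comes from cells that are shedding virus, so precipitating it untreated yields viral RNA that can be misread as vesicle contents.

1. Spin the medium for 1 hour at 5,000 × g and 4°C to clear debris.
2. Add RNase A to 1 U/mL, and then heat for 30 minutes at 56°C. This pairing is the essential step. Heating without enzyme eliminates detectable infectivity but leaves residual viral RNA, while the combination gives pellets negative by endpoint RT-PCR for one strain at least.
3. Spin for 15 minutes at 3,000 × g and 4°C, and collect vesicles from the supernatant with ExoQuick-TC.
4. Put mock medium through every step, so that handling cannot masquerade as an infection effect. Host miRNA and mRNA remain sequenceable, but their fractional recovery has not been determined.
5. Obtain a negative plaque assay before lowering containment, because inactivation must be confirmed.
6. Assay each pellet for viral RNA, which plaque testing does not measure. Reject positive preparations and send the negative ones for sequencing.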